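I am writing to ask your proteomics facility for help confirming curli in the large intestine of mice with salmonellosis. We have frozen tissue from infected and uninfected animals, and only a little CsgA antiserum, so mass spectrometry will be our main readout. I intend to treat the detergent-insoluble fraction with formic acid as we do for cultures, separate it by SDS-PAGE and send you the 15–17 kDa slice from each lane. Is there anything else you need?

We need the CsgA to reach that slice. After the single treatment used for cultures, intestinal curli may still be polymer sitting in the well, and we would report no peptides from a positive animal.

Boil 50 mg of powdered tissue in 500 µL of SDS sample buffer for 10 minutes, centrifuge for 5 minutes at 25,000 × g, and rinse the pellet twice with water. Then carry out three full passes of the following: add 500 µL of fresh 90% formic acid in a hood, disperse, freeze at −80°C for 1 hour, and lyophilize for 24 hours in an acid-tolerant unit. Dissolve in 50 µL of sample buffer, clarify, and load 20 µL promptly without heating. Send the dimer region, around 30–34 kDa, as well as your planned slice.

Three passes are not known to give complete release, and this readout needs validating. Spend your antiserum on a pilot blot, wells included, comparing zero, one and three passes in infected and uninfected tissue. If specific signal remains only in the wells, add passes before cutting slices.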